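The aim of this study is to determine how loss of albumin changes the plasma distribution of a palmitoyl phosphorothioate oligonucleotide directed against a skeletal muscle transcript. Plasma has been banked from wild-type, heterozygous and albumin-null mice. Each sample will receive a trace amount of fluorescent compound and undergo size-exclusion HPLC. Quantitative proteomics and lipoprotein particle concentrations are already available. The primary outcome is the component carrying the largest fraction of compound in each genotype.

We will not presume transfer to lipoproteins, because scarce proteins that grip the backbone may outcompete them. We will measure Kd for histidine-rich glycoprotein, transferrin, albumin, HDL and LDL. Using each genotype's binding-site concentrations, we will compute w = C/Kd and total the shares, w/(1 + Σw), per elution window.

Our working prediction is a persistent 60–80 kDa peak in null plasma, which the chromatograms will test. Such a peak will not count as evidence of albumin binding in any genotype. Histidine-rich glycoprotein is only a candidate, so assignments will require selective depletion and add-back.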